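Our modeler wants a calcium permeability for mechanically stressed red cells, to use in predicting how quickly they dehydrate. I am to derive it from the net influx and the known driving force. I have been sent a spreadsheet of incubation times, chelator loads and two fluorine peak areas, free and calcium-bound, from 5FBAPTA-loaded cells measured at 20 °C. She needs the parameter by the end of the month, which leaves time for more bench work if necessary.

The permeability will inherit any error in the flux, and this spreadsheet probably lacks a column. At 20 °C, red cell spectra lose a broad signal attributed to chelator bound to both calcium and protein. If it holds around a third of the chelated calcium, my permeability could be low by a similar share, and her simulated cells would tend to dry out too slowly.

So I need new samples, including starting points and unstressed controls. After a calcium-free saline wash and freeze–thaw lysis, I will take relaxed spectra at 37 °C and fit three areas: F at 0 ppm, B at 5.8 ppm and P around 7.3 ppm. A spike of the chelator's potassium salt will give total chelator, C. The change in C × (B + P)/(F + B + P) per unit time is the flux I should convert.

Simply scaling the old numbers would lean too hard on a poorly established proportion. Running one lysate at both temperatures will show what we were missing. I will also tell her that even the new flux omits calcium the pump has expelled.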